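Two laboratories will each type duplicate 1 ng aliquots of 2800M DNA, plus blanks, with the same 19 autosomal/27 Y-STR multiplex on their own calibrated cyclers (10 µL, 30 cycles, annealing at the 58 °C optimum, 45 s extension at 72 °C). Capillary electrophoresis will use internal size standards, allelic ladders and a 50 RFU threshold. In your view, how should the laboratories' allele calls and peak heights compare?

If I imagine the laboratories disagreeing despite clean blanks, good size standards and correct ladders, I have to look at amplification, since ladders and size standards never pass through their cyclers. One block might run warm and lose a weakly primed allele, or run cool and create an extra product. However, calibrated blocks typically agree to roughly half a degree, and both are set at the optimum. A working multiplex usually needs a shift of a couple of degrees or more before loci fail. One nanogram also supplies about 150 diploid genomes, so after 30 cycles the peaks should be roughly hundreds to thousands of RFU. Losing one below 50 RFU would take a severalfold to much larger drop, which such a small temperature difference is unlikely to cause. Because 2800M has a known genotype, that failure would be visible anyway.

The quieter mistake would be reading a difference in peak height as a difference in PCR performance. Correct sizing tells me nothing about whether two instruments give the same RFU for the same amount of product. Injection, optics and pipetting into 10 µL could together produce a difference of roughly tens of percent to twofold. That matters for comparing raw heights but hardly for calling alleles. On the more sensitive instrument, some stutter or pull-up may exceed 50 RFU, which ordinary filtering and review should handle.

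I therefore expect both laboratories to obtain complete, identical allele calls matching the 2800M reference at all 19 autosomal and 27 Y-STR loci, with no profile in the blanks. Absolute peak heights will probably differ, usually more between laboratories than between duplicates, while heterozygote balance and the relative pattern across loci should be broadly similar. I would run the comparison as planned, judging it on genotype concordance and normalised heights.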